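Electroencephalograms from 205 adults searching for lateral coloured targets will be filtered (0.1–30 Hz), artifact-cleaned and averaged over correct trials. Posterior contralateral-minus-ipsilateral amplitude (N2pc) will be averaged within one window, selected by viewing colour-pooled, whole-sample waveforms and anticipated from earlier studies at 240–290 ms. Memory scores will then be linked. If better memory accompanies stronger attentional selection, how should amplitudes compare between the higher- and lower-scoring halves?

Think of what your participant's visual system does after the display appears. It registers the colours, and by roughly 200 ms attention is settling on the target, making the posterior scalp opposite it more negative than the same side. Your anticipated 240–290 ms window should catch that selection in progress.

Choosing the window by eye could favour a chance fluctuation, but that fluctuation would have to rival an N2pc of roughly a microvolt. Noise in a grand average of 205 people should be far smaller, and you already have an expected latency. More importantly, you choose from pooled waveforms before linking memory scores, so any slight inflation of the overall amplitude would not systematically favour either half.

People also select targets at slightly different times, and a fixed window will understate a late response. To reverse your comparison, the better-memory half would have to peak substantially further from the window than the other half. With a window centred on both halves together and a component lasting roughly 100 ms, that is unlikely.

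If better memory accompanies stronger selection, you should see a larger N2pc in the higher-scoring half, meaning a more negative contralateral-minus-ipsilateral amplitude. Both halves should show a negativity, with considerable overlap between individuals, and memory score should correlate negatively with the signed amplitude.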